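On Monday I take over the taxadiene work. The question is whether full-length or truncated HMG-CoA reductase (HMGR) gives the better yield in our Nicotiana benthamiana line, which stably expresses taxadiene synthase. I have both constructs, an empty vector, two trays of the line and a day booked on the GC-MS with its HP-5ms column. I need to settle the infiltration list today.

I need wild-type plants too, so that each HMGR is expressed without the synthase. Both forms raise a native compound, the truncated one much more, which elutes just before taxadiene and shares m/z 272, 257, 122 and 107. Integrating those ions could make the truncated enzyme win with no extra taxadiene at all.

I will take full scans and look for m/z 218, 203, 175 and 147 at the peak front, comparing with the HMGR-infiltrated wild type. If they show up, I will adjust the oven program until the compounds separate and count only taxadiene.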